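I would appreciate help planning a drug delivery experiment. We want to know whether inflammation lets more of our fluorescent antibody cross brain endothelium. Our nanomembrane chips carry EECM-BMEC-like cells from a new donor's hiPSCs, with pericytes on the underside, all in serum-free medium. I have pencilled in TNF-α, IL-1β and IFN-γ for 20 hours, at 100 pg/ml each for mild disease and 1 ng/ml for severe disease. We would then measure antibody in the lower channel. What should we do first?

First, lower both doses. Even your mild condition can strip cells from this kind of monolayer, so both groups might simply report antibody passing through uncovered membrane. Pericytes should not be expected to protect the barrier. Here is what I would do before using any antibody.

1. Give your cocultures 0, 1, 10, 25, 50 or 100 pg/ml of each cytokine for 20 hours. Dose apically and keep that side and medium throughout the project.
2. At the end, examine every membrane edge to edge by live phase contrast. Log endothelial gaps and whether they exceed one cell in size. This check determines whether later transport values describe a cell layer at all.
3. Measure one hour of lucifer yellow transfer, because appearance cannot prove tightness. From the recovered concentration Ct, recovered volume V, starting concentration Ci, duration t and area A, obtain Ps = Ct·V/(Ci·t·A). Coated empty chips give Pm, and 1/Pe = 1/Ps − 1/Pm gives the cellular permeability.
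4. Sort the chips into tight (Pe at most 0.6 × 10⁻³ cm/min), leaky (up to 1.5 × 10⁻³) and disrupted (higher). Verify those boundaries against resting controls, which should be around 0.4 × 10⁻³. State how many chips were beyond measuring, since dropping them flatters a dose.
5. Quantify ICAM-1 relative to controls from the same day, and count endothelial nuclei to confirm that the cells remain.
6. Select your two conditions. Try 10 pg/ml for mild disease, where you want activation and at most slight leakage. Try 25 pg/ml for severe disease, where most barriers should fail. Repeat the coverage check on every antibody chip.

Those starting values derive from just one line and platform, and the threshold for cell loss is only qualitatively known. Your donor may differ, so trust your own series, and redo it if you introduce serum, perfusion or single cytokines.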